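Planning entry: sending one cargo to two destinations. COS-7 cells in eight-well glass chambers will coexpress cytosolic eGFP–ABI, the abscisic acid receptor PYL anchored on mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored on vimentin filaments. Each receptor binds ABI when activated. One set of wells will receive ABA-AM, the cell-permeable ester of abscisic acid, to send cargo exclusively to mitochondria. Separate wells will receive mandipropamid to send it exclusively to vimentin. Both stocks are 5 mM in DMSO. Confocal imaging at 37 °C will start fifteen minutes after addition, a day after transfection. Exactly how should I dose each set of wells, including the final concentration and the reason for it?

It helps to begin with how much drug the cells can collect. A well holds about 300 µL, while thirty thousand cells of roughly 2 pL each occupy only 60 nL, a volume five thousand times smaller. A convenient 1:1,000 dilution of either stock would give 5 µM, but the concentration that matters is the one inside the cell.

ABA-AM crosses the membrane easily, and esterases then convert it to charged abscisic acid, which leaves slowly. The acid therefore accumulates. If just 1% of a 5 µM dose were trapped, the cytosol would contain about 250 µM. PYR^Mandi was engineered from an abscisic acid receptor, and although its altered pocket strongly disfavours that hormone, such a large excess could activate it and send some cargo to vimentin. At 200 nM, the same trapping gives about 10 µM, enough to engage PYL with much less chance of crossover. The trapped fraction is an assumption, but it shows why a low dose makes sense.

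Mandipropamid behaves differently. It enters readily, needs no cleavage, and activates its receptor at nanomolar concentrations, with little reason to expect activation of natural PYL. At 200 nM, a well contains 60 pmol, whereas even 10 µM receptor in every cell totals only 0.6 pmol. The drug will not run out.

Fifteen minutes at 37 °C should allow entry, cleavage and cargo diffusion, and separate wells remove any need for washout. A final 0.1% DMSO is well tolerated. Serum does matter, because its esterases can cleave ABA-AM before it enters.

Use 200 nM of each drug in its own wells. Dilute each stock 1:25 in DMSO, then 1:500 in warm serum-free imaging medium immediately before use. Add 150 µL to rinsed wells holding 150 µL of that medium. I am fairly confident this gives selective recruitment: mandipropamid is potent, and keeping ABA-AM low limits the risk that accumulated acid also activates the vimentin receptor.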